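**Whole-mount HCR misses early Scx in the mouse face that fresh-frozen sections reveal**

When dating gene onset by HCR in situ hybridization, it is natural to trust a whole-mount negative if it persists with extra probe and other tissues stain well. In embryonic facial mesenchyme, a negative can pass both tests and still miss expression.

In fixed mouse whole mounts, cleared with iDISCO+ and imaged by light sheet, the lower jaw shows MyoD at E11.5 and Scx by E12.5, suggesting that MyoD turns on first. Doubling the probe from 4 to 8 pmol gives obvious Scx in E11.5 ribs and limb, yet the jaw stays negative. Unfixed, fresh-frozen sections imaged by confocal show low Scx in facial mesenchyme at E11.5, a day earlier. Both genes are therefore detectable at E11.5, which leaves their order unresolved.

The cause isn't established, as the workflows differ in fixation, sectioning, clearing and microscope. The fixed, intact preparation may limit detection, or faint signal may be lost in clearing or missed by light-sheet imaging.

**What to do**

Use fresh-frozen sections with confocal imaging to date facial Scx, and start there for other weak transcripts in similar tissue.

1. Embed embryos in OCT without fixation, freeze them, and cryosection the target region. Include stages that look negative in whole mount.
2. Perform HCR directly on the slide, for both genes if you are comparing onsets.
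3. Image by confocal without clearing.
4. Check that faint signal exceeds a no-probe slide imaged with the same settings. Confirm that it lies in the structure you are dating, since facial signal need not be in the lower jaw.
5. Report the earliest detection together with the method. If the youngest stage is positive, place onset at or before that stage, and examine younger embryos before ordering genes that tie.

**How far this reaches**

The miss is known for Scx in E11.5 mouse facial mesenchyme. Don't assume that other weak transcripts or earlier stages escape it.

Whole mounts remain suitable for mapping readily detected expression, including jaw MyoD at E11.5, jaw Scx at E12.5, and rib and limb Scx at E11.5 with doubled probe. In zebrafish, HCR of whole embryos imaged by confocal shows facial scxa at 48 hpf, though that does not exclude earlier expression.

Before concluding that a weak facial transcript turns on after another gene, examine the whole-mount-negative stage on fresh-frozen sections by confocal, however well the rest of the embryo stains.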